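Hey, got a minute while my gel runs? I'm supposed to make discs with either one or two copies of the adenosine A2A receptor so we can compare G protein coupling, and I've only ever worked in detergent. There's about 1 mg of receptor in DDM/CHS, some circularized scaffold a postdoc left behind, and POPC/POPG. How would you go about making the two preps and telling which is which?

I'd bias occupancy with the receptor to scaffold ratio, then count copies independently. First identify the scaffold and check it on a gel, since pairs need discs of about 11 nm or more.

Your milligram is roughly 20 to 25 nmol. Use 0.2 mg for pilots, 0.3 mg for singles at one receptor per 10 to 20 scaffolds, and 0.5 mg for pairs at one per scaffold. Dissolve dried 7:3 POPC/POPG to 50 mM in 100 mM cholate. For 11 nm discs, try 60, 80 and 100 lipids per scaffold on empties, then use about a third less for pairs.

Mix for an hour on ice at about 20 mM cholate, with a removable ligand such as theophylline. Add 0.5 to 0.8 g/mL washed Bio-Beads and rotate overnight at 4 °C. Remove empties using a tag unique to the receptor, then run a Superdex 200.

Keep any peaks separate, and don't assign occupancy by elution position. A second receptor replaces lipid within a fixed belt, so pairs may run with or even after singles and weigh much the same. Use gel densitometry against standards, expecting one receptor per two scaffolds for singles and two for pairs, and check for mixtures by single-molecule photobleaching, since mass photometry alone may miss them. If pairs stay mixed, use two differently tagged receptors and sequential purifications.

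Normalise coupling to ligand binding sites, and remember that pairs can insert antiparallel, so two copies need not mean a dimer.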